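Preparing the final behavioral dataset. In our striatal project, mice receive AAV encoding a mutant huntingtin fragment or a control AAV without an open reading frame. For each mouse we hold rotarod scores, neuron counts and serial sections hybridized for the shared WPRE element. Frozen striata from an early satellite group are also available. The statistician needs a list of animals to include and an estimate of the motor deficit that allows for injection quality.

Base inclusion on where the vector went. A shared intensity cutoff would tend to discard well-injected controls, and dividing scores by intensity would distort the deficit.

1. Record before unblinding that controls should show weaker, punctate labeling. Their RNA probably stays in the nucleus or decays sooner, while coding RNA fills cells. The coding group can remain darker even when it receives less vector and loses neurons.

2. Confirm doses by droplet digital PCR, because qPCR values can differ from it by a factor of about two.

3. Fix a threshold that detects single puncta, using pilot slides and uninjected striatum. Settings chosen on filled cells can turn good controls into apparent misses.

4. Outline the territory containing labeled cells on every section. Compute coverage as summed territory within the striatum divided by summed striatal area. Do not substitute positive-pixel area, which rises with cell filling.

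5. Apply one coverage and placement rule, chosen without seeing behavior. Keep mice with faint dots throughout the target. Where label is absent or misplaced, rule out an assay fault before excluding the injection.

6. Log punctate or filled labeling at high magnification with a nuclear counterstain. This checks the expectation in our hands, which matters because its evidence is sparse and these safeguards are unvalidated. Compare density only within a construct.

7. Measure vector DNA in the satellite striata, provided they were collected before degeneration. This tests group delivery without interference from RNA handling or cell loss.

8. Estimate the deficit as the difference in mean rotarod score between included groups, with its confidence interval. Report coverage alongside it, and leave scores and neuron counts unscaled by WPRE density.

9. Do not increase future control doses to even out staining, because gliosis could compromise the baseline. Any higher-dose control should show wider spread.

The expectation of weak puncta does not apply to controls that encode a protein.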